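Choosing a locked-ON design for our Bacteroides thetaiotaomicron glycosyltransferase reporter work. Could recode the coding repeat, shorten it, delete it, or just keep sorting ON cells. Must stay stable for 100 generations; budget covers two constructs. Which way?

Recode it. Use synonymous codons common in B. thetaiotaomicron to break up the repeat while keeping the ON protein sequence, ideally leaving no run longer than three or four bases. Shortening can leave some slippage, both shortening and deletion remove residues the enzyme may need, and sorted cells will keep switching.

I'd spend the second construct on a matched locked-OFF control, with the same recoding plus an early stop. If the repeat encodes glycines or prolines and recodes poorly, spend it on an in-frame shortened backup instead. Confirm that this makes the glycan before calling it ON, since a reporter can stay lit when the enzyme is inactive.

Integrate in single copy, by allelic exchange or an NBU2 vector in a deletion background. Check the promoter isn't invertible, as several capsule promoters are.

Passage three independent clones through ten 1:1,000 transfers, about 100 generations, then check the ON fraction, sequence and glycan product.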